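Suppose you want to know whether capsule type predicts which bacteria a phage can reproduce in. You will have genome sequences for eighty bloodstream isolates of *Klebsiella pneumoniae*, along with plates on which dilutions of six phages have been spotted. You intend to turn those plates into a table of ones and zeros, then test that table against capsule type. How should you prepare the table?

Before you run any statistics, take every pair with an opaque zone but no plaques and test it in broth. Most will show no amplification, but some such isolates do raise the titre. Enter them all as zeros and you may make a phage look more capsule-specific than it is. Enter them all as ones and you invent hosts.

So grow each isolate to exponential phase in LB, add one phage per ten cells, and measure the starting titre. Shake at 110 rpm and 37 °C for 24 hours, remove the cells, and titrate on the propagation strain. Alongside, run phage without cells, the isolate without phage, and the propagation strain with phage, which must amplify. If the isolate alone gives plaques, identify the progeny first.

A sensible threshold is a repeatable rise beyond counting error and cell-free drift, even below tenfold. Whether that reflects your bulk stock, a selected variant or a prophage remains unsettled. Give these hosts their own code, and run the capsule analysis both with and without them.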